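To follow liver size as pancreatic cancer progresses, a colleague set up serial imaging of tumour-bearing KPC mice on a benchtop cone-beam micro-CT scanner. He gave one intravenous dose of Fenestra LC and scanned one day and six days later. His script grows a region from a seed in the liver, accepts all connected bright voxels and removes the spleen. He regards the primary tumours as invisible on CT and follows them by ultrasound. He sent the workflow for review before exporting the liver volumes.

Outline the pancreatic tumour on every scan before letting the script grow the liver. Fenestra LC accumulates slowly in spontaneous KPC tumours, even though they are fibrotic and enhance poorly at first. After a day, parts of the mass can be as bright as liver, and this holds whichever scanner takes the picture. Wherever the two touch, the script may cross into tumour and report its growth as liver enlargement. The workflow should run as follows.

1. Keep the intravenous injection about 24 hours ahead of the first scan, starting from the supplier's dose. Confirm enhancement in a few mice with known tumours.
2. Hold the acquisition settings constant. On an irradiator's cone-beam CT, 60 kV, 0.8 mA and 1440 projections deliver roughly 6 cGy, but the benchtop unit needs its own settings and dose estimate.
3. Use liver and spleen to judge strong uptake and kidney to judge weak uptake. Expect the tumour to span that range.
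4. Find the patchy mass by shape and position, and check its location against the ultrasound records.
5. Contour all of it, including the dim regions. Exclude that contour from the liver mask, then rerun the script.
6. On day six, look for enhancement concentrated at the tumour border. A bright rim around a duller centre could be mistaken for a liver lobe containing a lesion. Check residual contrast before any further dose.
7. At necropsy, confirm the anatomy and scan the excised tumour next to liver, spleen and kidney to establish that the signal lies within it.

These contours also give him the tumour's position on CT without another injection. However, the uptake is known only qualitatively from a small number of KPC mice, so there is no established Hounsfield threshold. He should not assume that it separates cancer from adjacent diseased pancreas, or that metastases behave like the primary.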